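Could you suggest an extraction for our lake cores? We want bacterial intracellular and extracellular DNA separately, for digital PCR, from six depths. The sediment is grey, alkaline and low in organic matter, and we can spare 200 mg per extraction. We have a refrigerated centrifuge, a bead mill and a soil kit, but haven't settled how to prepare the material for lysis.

The choice that matters is what else is in the tube when the cells break. Any solid carried along brings its attached cells, but it may also capture freed DNA or shelter cells from the beads. The mechanism is unproven, but the net effect can be a loss, even at the load a kit recommends.

With sediment like yours, keeping the grains could push recovery below 1%, and your cores would seem poorer in bacteria than they are. Retaining solids can help in soil, compost and sludge, so those protocols are no safe guide.

Start by separating the cells. To each sample add 800 µL of 0.12 M sodium phosphate, pH 8, and 50 mg of acid-washed polyvinylpolypyrrolidone. Mix gently twice for 5 minutes, chilling between. Spin at 500×g for 10 minutes at 4 °C and save the supernatant. Repeat twice with 400 µL of buffer, then spin the pooled supernatants cold at 10,000×g for 30 minutes. Purify extracellular DNA from the liquid without lysis, and bead-beat only the pellet.

The sediment evidence is thin and other labs' results are mixed, so first spike replicates with distinguishable gram-positive and gram-negative cells. Using identical buffers, extract the pellet, the solids and both together. If the combination yields less than the pellet alone, keep the solids out.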